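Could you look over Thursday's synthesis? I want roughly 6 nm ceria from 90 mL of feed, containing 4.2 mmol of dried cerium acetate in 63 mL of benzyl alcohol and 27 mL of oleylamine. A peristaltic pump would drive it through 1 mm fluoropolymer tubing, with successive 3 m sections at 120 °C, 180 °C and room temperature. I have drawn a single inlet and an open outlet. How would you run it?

Give it a second inlet, for water. On its own, your cerium acetate mixture blocks the tube, whereas with water alongside it flows freely at your scale. The water will boil in the hot sections, and you should let it.

First secure the outlet in a vented receiver, shielded and inside a fume hood. Then pump precursor at 2 mL/min and water at 1.5 mL/min into an unheated T-fitting ahead of the first coil. Keep your temperatures as planned, and collect your roughly 6 nm ceria over about 45 minutes.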